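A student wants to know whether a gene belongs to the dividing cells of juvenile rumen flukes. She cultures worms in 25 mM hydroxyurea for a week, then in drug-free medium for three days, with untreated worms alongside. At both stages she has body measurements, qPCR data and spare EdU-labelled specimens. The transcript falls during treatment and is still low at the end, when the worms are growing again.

Body growth can resume while dividing cells remain scarce. Juvenile liver fluke can behave this way three days after such a treatment, although the evidence is thin and does not predict other species.

**1. Does the missing rebound exclude her gene?**

No. A transcript confined to dividing cells should stay low for as long as those cells are scarce. Neither removing the drug nor seeing larger worms establishes that proliferation has returned.

**2. What should she compare?**

At both stages, she should calculate treated divided by age-matched untreated for EdU counts, established stem-cell markers and her transcript. Labelling schedules must match, and a final 24-hour pulse measures current proliferation. If EdU and markers stay low, a gene that follows them advances to in situ co-localisation. If they recover in her species, the gene should recover too.

**3. When could she require a rebound?**

She could require one only under a regimen shown to let labelling return. To find it, she should pilot lower doses, shorter exposures and longer washouts, choosing the mildest treatment that suppresses EdU.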